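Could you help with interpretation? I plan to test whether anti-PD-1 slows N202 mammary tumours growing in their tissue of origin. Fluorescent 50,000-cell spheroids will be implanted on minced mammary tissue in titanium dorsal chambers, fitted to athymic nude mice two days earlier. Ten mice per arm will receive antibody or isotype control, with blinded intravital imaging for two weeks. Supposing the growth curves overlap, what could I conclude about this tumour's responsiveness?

The host is the deciding issue. For many growth comparisons, nude mice are acceptable because both arms share the same immune defect. Here, however, the defect removes the drug's main mechanism. Anti-PD-1 works chiefly by releasing tumour-reactive T cells from inhibition, and athymic mice have very few mature conventional T cells. Their NK cells and macrophages cannot be relied on to substitute, and minced mammary tissue will not supply a functioning T-cell response. You would therefore expect overlapping curves even from a tumour that responds well in an intact host.

To test responsiveness, use immunocompetent, matched hosts and donor tissue. For N202, that means FVB-background HER-2/neu transgenic mice, which tolerate the tumour's rat neu antigen. Check that the fluorescent cells engraft without rejection, and use an antibody against mouse PD-1.

From the planned experiment, you could conclude only that the antibody had no detectable effect in T-cell-deficient mice over two weeks. Whether N202 responds to PD-1 blockade would remain unanswered.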